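Many preparative steps have an optimum, beyond which further effort reduces the useful yield. Take subtractive hybridization, which uses two rounds of strand pairing to find sequences enriched in one sample. Extending round one sharpens the selection, but leaves so few unpaired strands that round two can stall, giving nothing to amplify. The general difficulty is that a step can look increasingly successful while the eventual product gets worse.

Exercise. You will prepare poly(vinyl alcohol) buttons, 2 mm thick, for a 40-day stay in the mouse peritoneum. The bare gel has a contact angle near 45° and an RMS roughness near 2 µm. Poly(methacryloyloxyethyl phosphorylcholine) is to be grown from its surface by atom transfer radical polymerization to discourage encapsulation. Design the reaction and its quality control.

Solution. The extent of reaction is yours to choose, and a handy measurement invites you to maximize it. Wherever that happens, costs invisible to the measurement can accumulate. Growing chains corresponds to extending round one, and a falling contact angle to sharper selection. Aiming for 0° would favour buttons that perform worse in the animal.

The mechanism here is different and less certain. A micrometre brush wets perfectly but can attract far more fibrous tissue than bare gel, probably because it is several times rougher. A smooth brush of about ten units can prevent encapsulation.

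Set the length with sacrificial initiator, using 50 mM 2-hydroxyethyl 2-bromoisobutyrate to 500 mM monomer. Estimate repeat units as ten times the fractional conversion measured by NMR. Require surface phosphorus and roughness around 1.5 µm RMS, and expect the angle to remain near 45°. If roughness rises severalfold, remake the batch with more free initiator.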